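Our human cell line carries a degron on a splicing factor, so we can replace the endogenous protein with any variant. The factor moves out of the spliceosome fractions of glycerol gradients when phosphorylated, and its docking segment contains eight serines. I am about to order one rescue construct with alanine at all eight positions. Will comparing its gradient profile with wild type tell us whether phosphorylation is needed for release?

A normal profile could wrongly persuade you that phosphorylation is unnecessary. Eight substitutions in a docking segment might weaken binding until the factor leaves unaided, concealing the release defect.

In the same order, include a construct changing only the conserved serines that best match your kinase's consensus, plus overlapping pairs of those. If none stand out, change the first four, middle four and last four separately. Run everything together and investigate the largest bound fraction. How often this concealment happens is unknown, so check whether the eight-site protein washes off spliceosomes at lower salt.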